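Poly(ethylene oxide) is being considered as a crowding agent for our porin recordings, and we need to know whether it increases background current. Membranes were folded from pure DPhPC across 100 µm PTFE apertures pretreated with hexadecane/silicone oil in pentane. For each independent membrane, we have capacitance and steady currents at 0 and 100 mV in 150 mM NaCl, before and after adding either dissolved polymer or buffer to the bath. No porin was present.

The recordings will be analyzed as collected, with the usual before-and-after comparison. Pretreatment becomes a concern when the membrane itself is a blend of DPhPC and polybutadiene-b-poly(ethylene oxide), which reportedly leaks with silicone oil. These membranes were formed from DPhPC alone, which seals with either that mixture or plain hexadecane. The added polymer is a bath solute with no polybutadiene block. There is no reason to change oils or repeat the preparation.

We will confirm from the initial capacitance that each aperture held a bilayer, then calculate G = [I(V) − I(0)]/V for both periods. Membranes starting below 0.1 nS will be included, regardless of what happened after the addition.

For each one, we will subtract initial from final conductance. We will then report the difference in mean change between polymer and buffer additions with a 95% confidence interval, treating the membrane as the replicate. Ruptures will be counted separately. An increase beyond the buffer control will be attributed to the crowding solution and judged against the expected porin signal.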